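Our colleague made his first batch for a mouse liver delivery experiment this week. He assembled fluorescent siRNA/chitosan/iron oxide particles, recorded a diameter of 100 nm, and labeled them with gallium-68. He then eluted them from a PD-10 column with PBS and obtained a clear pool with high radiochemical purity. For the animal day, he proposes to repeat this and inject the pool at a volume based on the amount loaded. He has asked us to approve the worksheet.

The only size measurement comes before these charge-bound particles met the resin and PBS. That purification can itself create aggregates around a micron across. Neither a clear appearance nor good radiochemical purity excludes them, and their capture in lung capillaries could distort the distribution he wants to measure.

The essential correction is to filter after desalting and dose from the filtrate. Concern about fragile complexes is a poor reason to skip this, since about four fifths of the material can be expected to pass. The worksheet should read as follows.

1. Prepare the column with about 25 mL PBS, add the labeled mixture, and take PBS fractions of about 0.2 mL.
2. Keep the best fractions in which fluorescence and radioactivity peak together, about 1 mL altogether.
3. Press the pool through a sterile 0.22 µm PVDF syringe filter.
4. Record the filtrate's activity per milliliter and find its particle concentration from a dilution series of the same particles. The amount loaded is an unreliable guide, as dilution and losses can leave only about a twentieth of the stock concentration.
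5. Give each mouse a volume equal to its mass times the dose per kilogram, divided by the filtrate concentration. Verify that this respects the volume limit and provides enough activity, and enough iron if MRI is added.
6. Confirm purity by thin-layer chromatography before any injection.

Approval should await a dry run with stable gallium, with light scattering after labeling, desalting and filtration. The final sample must have one population and a polydispersity index below about 0.3. Agarose lanes with and without heparin should show free siRNA only in the treated lane. If labeling brings the main peak near 200 nm, filtration is unsuitable and he should try less chelator.

This advice derives from a single platform, and improved biodistribution is inferred, so he should record his own recovery.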